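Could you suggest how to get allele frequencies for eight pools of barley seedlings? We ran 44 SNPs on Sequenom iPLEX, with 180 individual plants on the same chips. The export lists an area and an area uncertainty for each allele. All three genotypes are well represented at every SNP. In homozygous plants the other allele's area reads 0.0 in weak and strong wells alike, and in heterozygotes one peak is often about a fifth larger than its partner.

Correct for the unequal heterozygote peaks, using your raw areas. For each SNP, let k be the mean of area_A/area_B in heterozygotes, and calculate the pool's B frequency as k × area_B/(area_A + k × area_B).

When absent alleles pick up spurious area, homozygotes drift inward. That calls for subtracting each peak's uncertainty and calibrating against all three genotype means. Your absent alleles read zero even in weak wells, so your homozygotes already sit at 0 and 1 with no scatter to remove. The standard correction will do.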